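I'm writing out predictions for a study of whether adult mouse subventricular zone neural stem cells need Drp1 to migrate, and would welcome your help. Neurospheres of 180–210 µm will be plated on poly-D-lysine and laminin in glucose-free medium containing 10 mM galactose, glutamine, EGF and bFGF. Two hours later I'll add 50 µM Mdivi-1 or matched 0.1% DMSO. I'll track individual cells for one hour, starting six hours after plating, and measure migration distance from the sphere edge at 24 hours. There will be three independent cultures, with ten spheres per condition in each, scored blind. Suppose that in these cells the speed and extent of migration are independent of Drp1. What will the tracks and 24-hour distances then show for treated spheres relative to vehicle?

Galactose feeds glycolysis so slowly that cells in this medium depend on mitochondrial respiration for ATP. Mdivi-1, although used as a Drp1 inhibitor, also inhibits respiratory complex I at 50 µM. With glucose available, glycolysis might compensate, but your cells lack that fallback, and four hours of exposure is ample for an energy shortfall to develop.

Even with Drp1 dispensable, I would expect slower, shorter tracks and clearly reduced 24-hour distances relative to vehicle, possibly with rounding and cell death. That would falsely suggest a Drp1 requirement. Test the question with Drp1 knockdown or knockout, and compare Mdivi-1 with low-dose rotenone in both glucose and galactose, measuring ATP and viability.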